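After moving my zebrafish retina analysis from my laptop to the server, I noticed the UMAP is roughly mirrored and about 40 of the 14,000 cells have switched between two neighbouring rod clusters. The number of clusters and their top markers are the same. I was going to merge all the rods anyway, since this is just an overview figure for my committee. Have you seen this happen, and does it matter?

This is common, and it doesn't matter for your figure. The orientation of a UMAP is arbitrary, so a mirrored plot carries the same information. The 40 cells are about 0.3% of your dataset, and cells on the boundary between two similar clusters can easily fall either way.

The usual reason is a difference in package versions or numerical libraries, which can flip the sign of a principal component or slightly alter the neighbour graph, even with the same random seed. Getting the same clusters and top markers on both machines is the agreement that counts.

Merge the rods as planned and use whichever machine you'll keep working on. Save that object with its UMAP coordinates and labels, record the seed and package versions, and make future plots from the saved copy. If your committee has already seen the laptop version, you can multiply the mirrored axis by minus one to keep the layout familiar.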